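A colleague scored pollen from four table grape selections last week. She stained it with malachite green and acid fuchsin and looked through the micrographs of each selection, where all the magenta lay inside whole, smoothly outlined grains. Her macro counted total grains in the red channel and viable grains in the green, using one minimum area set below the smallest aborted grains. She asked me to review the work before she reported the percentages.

A shared minimum area is the usual choice, and it fails when viable grains carry small fuchsin-stained blobs. These register in green but not in red, inflating viability, and the remedy is to raise only the green minimum to just below the smallest viable grain. Here, however, she looked at every selection, and the magenta was confined to whole grains. There is nothing extra for her low cutoff to admit. Her analysis stands, and she should report 100 × green count / red count, summing the counts over each sample's images.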